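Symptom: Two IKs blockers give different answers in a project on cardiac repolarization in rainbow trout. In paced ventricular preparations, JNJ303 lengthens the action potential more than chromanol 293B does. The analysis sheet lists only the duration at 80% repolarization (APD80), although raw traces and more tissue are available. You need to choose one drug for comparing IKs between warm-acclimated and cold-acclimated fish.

Possible cause: One drug may be acting on something else, so choosing the larger effect is unsafe. Selectivity in mammals does not guarantee selectivity in fish. In adult zebrafish, 10 µM JNJ303 prolongs APD80 while barely blocking the IKs channel, Kv7.1/KCNE1.

Remedy: Put each drug through these steps, giving most attention to the second and third.

1. Extract durations at 25, 50, 80 and 90% repolarization from about ten averaged beats, at baseline and 10, 20 and 30 minutes after dosing. Hold pacing and temperature constant, and follow vehicle controls for equally long, since drift can resemble a weak effect.

2. Compute APD80 − APD25 in milliseconds for every preparation. This estimates phase 3, the late fall in voltage that IKs block should slow. If APD25 rises while this interval stays put, the delay is early and suggests another target.

3. Block the other delayed rectifier, IKr, with 10 µM E4031 for 30 minutes. Confirm a steady new baseline, then add the candidate without withdrawing E4031. A drug acting through IKs should now cause greater percentage prolongation, because less current remains to compensate.

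4. Compute APD25/APD80. IKs block should reduce it as the waveform becomes more triangular, although IKr block does that too.

5. Voltage clamp oocytes expressing trout Kv7.1, with and without trout KCNE1, and test your working concentration. Both forms matter because native channels may lack KCNE1. Verify any activator in the same way.

Choose a drug for which the waveform, the E4031 response and channel block all agree. Until then, report prolongation without naming a current.

These expectations and the E4031 dose come from limited evidence in adult zebrafish and may not transfer. Confirm that trout tissue still follows pacing in E4031, repeat the checks at each recording temperature, and remember that a small phase 3 change can go undetected.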